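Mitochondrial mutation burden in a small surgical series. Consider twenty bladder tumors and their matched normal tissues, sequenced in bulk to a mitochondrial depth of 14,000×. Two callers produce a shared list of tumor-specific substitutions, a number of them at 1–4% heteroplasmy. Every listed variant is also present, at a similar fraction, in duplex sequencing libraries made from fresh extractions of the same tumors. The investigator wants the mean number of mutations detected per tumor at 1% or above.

Count every listed variant and divide by twenty, including any tumors without mutations. Calls below 5% warrant suspicion when they rest on conventional reads alone, because systematic errors, notably T>G changes, can survive great depth and agreement between callers. Such data are normally counted at 5% unless their spectrum supports a lower limit. Here, however, each variant also appears in an independent, error-corrected library, which would not reproduce the original read errors. The 1% cutoff therefore stands. Report the mean with its range across tumors, the cutoff and the confirmation method.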